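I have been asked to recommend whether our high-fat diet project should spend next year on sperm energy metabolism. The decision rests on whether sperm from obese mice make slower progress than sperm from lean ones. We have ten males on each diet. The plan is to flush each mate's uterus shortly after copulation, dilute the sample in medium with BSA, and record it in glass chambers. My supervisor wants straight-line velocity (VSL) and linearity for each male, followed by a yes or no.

Before I attribute slow progress to metabolism, I need to know that the cells are free to move. These are ejaculated sperm, and while fresh, perhaps three quarters will stick to glass by their heads despite BSA. Albumin's good reputation comes from epididymal samples.

An anchored cell keeps beating, so the tracker may call it motile while it goes nowhere. If a fraction f stays attached, mean VSL is about (1 − f) times the free value. A diet that only changed stickiness could send us after a metabolic defect for a year. Deleting those tracks could leave an atypical minority. Waiting is no remedy either, since many remain stuck for hours and those that escape are hyperactivated.

The surface therefore comes first.

1. I will dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them and dry them to a thin film.
2. I will assemble them with coated faces inward and spacers of about 100 µm, rehydrate with medium at 37°C, and drain the excess.
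3. Because this recipe is only a starting point, I will split a fresh ejaculated sample between coated and bare chambers. This is the essential check, and epididymal sperm cannot substitute because they hardly stick to either.
4. From the videos, I will score motile cells as free, intermittently attached or continuously attached, looking for fixed heads with beating tails.
5. I will accept roughly 10% attachment or less with undiminished beating. Otherwise I will look for gaps in the film or try poly-HEMA.
6. I will film every sample at the same short interval after mating and collection, since stickiness changes with time.
7. I will calculate VSL and linearity from tracks without attachment and report each male's attached fraction. If that differs by diet, I will see whether including attached tracks changes the answer.

Only then can I make the recommendation.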